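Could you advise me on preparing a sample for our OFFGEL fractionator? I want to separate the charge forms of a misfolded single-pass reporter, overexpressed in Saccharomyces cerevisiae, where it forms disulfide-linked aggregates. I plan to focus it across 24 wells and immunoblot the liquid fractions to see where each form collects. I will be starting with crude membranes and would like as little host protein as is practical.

Most people would begin by cleaning the membranes with 1% Triton X-100, once with high salt. That treatment makes these aggregates larger and resistant to reducing urea buffer. Recovering liquid fractions does not get around this, because your reporter would be lost in the clarifying spin, before it ever reached the instrument.

Put the crude membranes straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Without prior washing, the aggregates dissolve nearly completely, provided the DTT is there to break their disulfides. Clarify at 16,000 × g for 45 minutes at 20°C, then prepare the supernatant for loading with the ampholytes appropriate to your strip.

You will carry more host protein, and a dissolved protein can still focus badly, but your antibody can pick out the reporter against that background. Should you need some cleanup, rinse the membranes beforehand in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, with no detergent. For the first run, load the extract of unwashed membranes.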